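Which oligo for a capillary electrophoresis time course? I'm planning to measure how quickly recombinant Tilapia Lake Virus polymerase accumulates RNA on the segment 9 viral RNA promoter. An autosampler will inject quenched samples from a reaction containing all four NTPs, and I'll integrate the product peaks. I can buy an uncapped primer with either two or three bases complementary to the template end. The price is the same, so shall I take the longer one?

Product peaks report only the primers that the enzyme manages to extend, and for this polymerase better pairing on paper does not mean better extension. The two-match primer, ending in two cytidines, works with ATP and UTP and with the complete mix. Adding the matching adenosine gives less product in the first and none detectable in the second. Your time course could stay flat with perfectly active protein, whatever instrument separates the RNA.

CTP may well be beating the longer primer to the active site, though that account still needs testing. Nor can I give you a fold difference, since the comparison amounts to consistent but unquantified gel bands for a single primer pair.

To see it on your own system, try both primers with ATP and UTP, then with rising CTP, then with all four NTPs. Sum every extended peak, because an early peak can shrink just by becoming a longer RNA. Allow for read-through peaks and two long full-mix products, and don't assign those two without further evidence.

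For the time course itself, buy the two-match primer.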